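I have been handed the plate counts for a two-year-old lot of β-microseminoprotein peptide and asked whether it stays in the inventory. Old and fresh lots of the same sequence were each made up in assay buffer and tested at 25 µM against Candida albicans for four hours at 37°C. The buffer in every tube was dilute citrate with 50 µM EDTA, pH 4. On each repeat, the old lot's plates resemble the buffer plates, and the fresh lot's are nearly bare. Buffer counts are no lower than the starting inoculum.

Is there any reason to distrust this negative? These peptides can look dead after storage while still being usable, probably because they pick up trace calcium that blocks killing. That concern arises when the peptide meets the cells without a chelator, since merely leaving calcium out of a recipe does not strip off what is bound.

Here the peptide was made up in buffer containing 50 µM EDTA, which is twice its own concentration. That is already the excess I would try before giving up on a lot, so trace calcium is not a credible explanation. The buffer tubes contain the same EDTA and their cells survived. The fresh lot shows that this dose and incubation work for this sequence.

The ordinary comparison is therefore the right one, and I need no extra tubes. I will average the replicates and calculate percent killing as 100 × (1 − peptide colonies / buffer colonies) for each lot. The old one has repeatedly fallen far short of the fresh one, so I will record it as inactive and remove it from the inventory.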